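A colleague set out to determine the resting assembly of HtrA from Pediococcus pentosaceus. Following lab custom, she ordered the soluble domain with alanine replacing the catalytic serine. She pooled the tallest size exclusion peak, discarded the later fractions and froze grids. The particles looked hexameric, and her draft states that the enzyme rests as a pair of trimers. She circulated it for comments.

The draft shows that an inactive variant can form hexamers. Its claim about the resting enzyme requires wild-type measurements, because this very substitution can shift an HtrA from monomers to mostly hexamers. The precedent is narrow, but nothing here excludes it. The grids add no independent support, since they came from a selected peak and small monomers would be largely invisible anyway.

She should prepare an otherwise identical ectodomain with its serine intact, purify both forms natively and retain the late fractions this time. Gram-positive ectodomains can withstand purification while active, and they can be monomers. After confirming an uncut chain by SDS-PAGE and activity on β-casein, she should compare substrate-free samples on a calibrated column at 10, 50 and 200 µM. Apparent mass over sequence mass estimates the subunit count, with ultracentrifugation settling borderline cases.

Showing that the variant is free of peptides would not suffice, as the mutation could act directly. If the proteins agree, she can keep using it. Otherwise, the wild type defines the resting state and her structure should be presented as mutant-associated.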